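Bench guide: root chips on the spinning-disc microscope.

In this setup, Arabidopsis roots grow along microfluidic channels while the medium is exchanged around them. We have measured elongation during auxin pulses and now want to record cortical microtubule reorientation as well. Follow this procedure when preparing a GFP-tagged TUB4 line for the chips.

1. **Replace tubulin's Thr166 with alanine.** Only roots are imaged in the channels, and there the wild-type fusion stays cytosolic, however well it labels shoots. T166A lets it incorporate strongly, whereas further screening of wild-type lines is unlikely to help.

2. **Express the full-length mutant cDNA with N-terminal GFP from about 1.5 kb of TUB4 promoter.** Avoid 35S, which makes GFP-TUB4 seedlings grow and survive less well.

3. **Inspect roots from about ten independent lines.** Select for distinct fibres over weak background, because shoot images cannot identify a good root line.

4. **Score filaments crossed per micrometre of a line spanning the cell.** Match the peaks to an independent microtubule label to establish that they are real.

5. **Load untransformed seedlings in neighbouring channels.** Compare elongation and cell-file twisting there, and skewing on plates, since the reporter's apparently normal growth rests on qualitative observation.

6. **Cross-check reorientation speed with a different marker.** Clear labelling does not guarantee normal microtubule dynamics, and these have yet to be established for T166A.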